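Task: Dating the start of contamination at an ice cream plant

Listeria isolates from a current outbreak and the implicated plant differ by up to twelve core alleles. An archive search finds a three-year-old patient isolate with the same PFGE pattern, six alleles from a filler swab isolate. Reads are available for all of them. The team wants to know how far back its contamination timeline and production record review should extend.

The old isolate's distance is smaller than the outbreak's own spread, a range that unrelated isolates can also occupy. Cutoffs or UPGMA could therefore backdate the contamination wrongly.

Establish membership first. Add unrelated PFGE matches and an outgroup, then build a rooted neighbor-joining tree, which tolerates unequal rates. Use assembly-based calls, with or without assembly-free calls merged in. Extend the timeline on this isolate's account only if it falls within the clade of plant isolates and linked cases, whole-genome MLST or SNPs agree, and the exposure evidence fits.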